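A proteasome biochemist would naturally assume that an inhibitor dose which silences the β5i subunit in one type of particle silences it in all. But one subtype needs more, possibly because a neighbouring subunit alters the site. Its surviving activity gets credited elsewhere, and β5i's contribution is underestimated.

A cytologist might equally trust a cytokeratin stain that lights up a strongly expressing tumour line. Applied to blood, it misses most tumour cells with little cytokeratin, despite recognising their protein. Each method has been calibrated on its easiest case and undercounts the harder one.

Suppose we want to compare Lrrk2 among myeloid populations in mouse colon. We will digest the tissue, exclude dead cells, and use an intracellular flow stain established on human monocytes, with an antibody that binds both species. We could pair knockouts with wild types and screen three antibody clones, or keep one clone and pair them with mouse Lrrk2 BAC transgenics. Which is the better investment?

Once again, the reference material differs from the sample, and anything less responsive risks being recorded as negative.

- **Easy reference:** Human monocytes match the sensitive proteasome and the bright line.
- **Harder sample:** Mouse cells match the resistant subtype and dim tumour cells, since cultured mouse macrophages have about one-fifth the human LRRK2 content.
- **Likely error:** Expressing colon populations are called empty.

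This is only a suspicion for colon, and the remedy differs too, because it supplies more target instead of a stronger reagent.

Take the second option. Native Lrrk2 may be too scarce for any of the clones to distinguish from knockout background. The transgenics (JAX 012466) express unmutated protein from its own promoter at roughly human levels. Titrate on their spleens against knockouts, then pilot colon with nontransgenic littermates included. If only transgenics separate, native protein is below your limit. Proceed with them, subtract matched knockout medians, and report overexpression.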